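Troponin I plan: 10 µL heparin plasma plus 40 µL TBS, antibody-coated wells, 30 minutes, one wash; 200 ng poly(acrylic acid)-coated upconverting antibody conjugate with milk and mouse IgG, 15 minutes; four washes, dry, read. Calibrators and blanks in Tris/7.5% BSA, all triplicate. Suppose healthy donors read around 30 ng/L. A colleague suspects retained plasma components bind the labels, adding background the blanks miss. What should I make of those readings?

Let's start with what subtracting a buffer blank assumes: that the label sticks equally to wells that have held BSA and wells that have held plasma. That works reasonably for small labels with inert surfaces. Here we have a large particle carrying many antibodies and a polyanionic coat, which can grip adsorbed proteins at several points. Plasma supplies candidates that BSA lacks, including C1q and other polyanion-binding proteins.

How much would we need? At 30 ng/L, our 10 µL contains just 0.3 pg of troponin, or roughly eight million molecules. It also brings about 700 µg of plasma protein, and we follow it with 200 ng of label. Fivefold dilution and one wash can easily leave enough sticky protein to rival that signal. The four later washes won't necessarily remove particles held multivalently. Milk and mouse IgG reduce general sticking and heterophilic antibody bridging, but they don't reliably block binding to poly(acrylic acid).

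We would also expect most healthy donors to have only a few ng/L. A typical reading of 30 sits around the upper reference limit of many assays. Calibration differences could contribute, but added background is the more natural explanation here.

So your colleague is probably right, and we should treat much of the 30 ng/L as background. We can check with troponin-depleted plasma and with identically coated particles carrying an irrelevant antibody, expecting much of the signal to remain. Then we can try free poly(acrylic acid) in the label buffer and extra washing before labelling, confirm spike recovery, and calibrate in troponin-free plasma. Because background may vary between donors, we shouldn't subtract one fixed value.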